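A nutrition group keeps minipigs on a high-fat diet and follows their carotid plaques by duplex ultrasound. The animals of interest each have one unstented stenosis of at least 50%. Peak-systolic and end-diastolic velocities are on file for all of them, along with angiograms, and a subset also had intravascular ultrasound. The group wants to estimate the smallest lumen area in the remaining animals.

Begin with how the jet forms. Mean velocity equals flow divided by area, so at equal flow a faster jet implies a smaller opening. Viscous resistance suggests that lengthening the narrowing should reduce flow and slow the jet.

Human internal carotid stenoses show the opposite, for reasons that are unproven. From about 7 mm, longer lesions give higher velocities at the same area, so velocity alone makes them look too tight. The derivation must therefore proceed empirically.

Velocity rises with length L and falls with minimal area A, which suggests a line in their ratio:

V = b × L/A + c

Subtract c and rearrange:

A = b × L/(V − c)

With L in mm, A in mm² and velocities in m/s, the human peak-systolic (PSV) and end-diastolic (EDV) versions are:

A = 0.31 × L/(PSV − 2.02)

A = 0.12 × L/(EDV − 0.63)

Thus an 18 mm lesion with a PSV of 2.95 has about 6 mm², while a 9 mm lesion at a slower 2.72 has only about 4 mm².

Human findings vary between laboratories, and the relation is not established in pigs, so test it as follows.

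1. Set aside near-occlusions, heavily calcified lesions and animals with contralateral stenosis of 50% or more.
2. Record the highest PSV and EDV.
3. Measure the entire narrowing in diastole, in the angiographic view where it looks longest. Intravascular probes slide with each heartbeat, making their lengths unreliable.
4. Take reference areas from intravascular ultrasound. Assuming a circle from angiographic diameter can roughly halve them.
5. Fit b and c for each velocity. Flag lesions under about 7 mm, where no length effect is known, and retest that cutoff.
6. In held-out animals, confirm that the model beats velocity alone and that errors no longer trend with length.
7. If it passes, calculate both areas for the remaining pigs and recheck marked disagreements. Require velocities comfortably above c, and reject areas exceeding the normal distal lumen.

Report the areas as rough, because inverting a noisy fit can exaggerate differences.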